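A flow cytometrist naturally assumes that dimmer cells carry less protein. But when T cells undergo apoptosis, one antibody nearly stops seeing the surface enzyme ADAM10, although the enzyme becomes more active. Probably a newly exposed lipid tips the antibody's site against the membrane. The general point is that binding reports access, and a probe with only one site can't distinguish an obstructed target from an absent one.

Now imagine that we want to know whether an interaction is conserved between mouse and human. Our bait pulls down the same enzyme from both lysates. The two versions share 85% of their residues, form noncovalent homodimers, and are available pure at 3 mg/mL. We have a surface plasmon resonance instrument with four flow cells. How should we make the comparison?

Again we depend on one probe, and again something lies against the target. For ADAM10 it is probably the membrane, and for our enzyme it is the other subunit. A bait that finds free subunits in lysate can miss the purified dimer, whichever protein we immobilize, apparently because it binds the interface. We don't know how common that is, but it could make us deny a conserved interaction.

The cytometrist can try another antibody. We must keep our bait and uncover the site. Couple each enzyme through amines, sparingly enough that most dimers have one tether, and test the intact proteins in both orientations first. For an enzyme that fails, try 30–60 seconds of 10 mM glycine, lowering the pH stepwise from 3 toward 2. Look for half the immobilized signal to remain in running buffer, which is your evidence for monomers. Then offer the bait again at 0.05–25 µM, control for acid-induced stickiness with unrelated proteins, and record which form binds in each species.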